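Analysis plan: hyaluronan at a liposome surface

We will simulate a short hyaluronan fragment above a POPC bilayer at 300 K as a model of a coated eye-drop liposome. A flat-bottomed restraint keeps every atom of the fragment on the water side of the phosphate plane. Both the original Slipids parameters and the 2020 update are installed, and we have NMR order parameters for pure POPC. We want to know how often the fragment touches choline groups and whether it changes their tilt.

We will select the release by headgroup agreement with NMR, which favors the 2020 update. That criterion misleads when a solute lies near the esters, because the update distorts upper sn-1 order and brings both esters to one depth, although sn-1 should lie deeper. Our restraint keeps the fragment outside the phosphates, and neither outcome uses an ester as its reference. We will therefore use the update, confirm headgroup order in a solute-free bilayer, and report choline contacts and tilt with block-averaged uncertainties.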